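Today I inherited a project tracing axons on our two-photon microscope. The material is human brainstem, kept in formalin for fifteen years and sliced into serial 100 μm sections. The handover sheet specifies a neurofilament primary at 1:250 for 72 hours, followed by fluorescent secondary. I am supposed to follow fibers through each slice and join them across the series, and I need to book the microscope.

Two-photon excitation cannot reveal fibers the antibody missed, and after such lengthy fixation, one incubation may label only their superficial ends. I will book about two weeks out. First I will fade the background fluorescence under ultraviolet light for 18–24 hours. Skipping retrieval and clearing, I will keep the 1:250 dilution but use three fresh batches of primary, for 72 hours apiece, then two batches of secondary, for two hours apiece. This thickness is only lightly tested, so spare slices must show continuous fibers before I commit the series.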